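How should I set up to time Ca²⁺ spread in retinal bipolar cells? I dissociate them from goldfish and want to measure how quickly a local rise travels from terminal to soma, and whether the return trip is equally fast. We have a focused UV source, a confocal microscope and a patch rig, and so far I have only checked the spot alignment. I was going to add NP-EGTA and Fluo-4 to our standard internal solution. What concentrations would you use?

I would put both compounds in the bath as AM esters and skip patching altogether. The cage is a chelator, and a pipette is an almost endless reservoir of it. It probably soaks up Ca²⁺ heading its way, so spread can look both sluggish and lopsided. That costs you more than defined concentrations gain you.

A starting recipe from rodent hair cell explants is 20 µM NP-EGTA AM, 20 µM Fluo-4 AM and 250 µM sulfinpyrazone for 40 minutes, followed by three rinses and immediate imaging. That recipe uses DMEM at 37°C, so substitute a medium and temperature suited to fish. Isolated adult cells may also need less ester.

Aim a spot about 5 µm wide at one end, starting near 5 ms and lengthening only until the other end responds. Normalize each pixel as (F − F₀)/F₀, where F₀ is its preflash mean, and fit distance against half-rise time. Compare directions within batches at similar amplitudes.

I cannot say how large the artifact is in bipolar cells. Patching a separate group would let you check.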